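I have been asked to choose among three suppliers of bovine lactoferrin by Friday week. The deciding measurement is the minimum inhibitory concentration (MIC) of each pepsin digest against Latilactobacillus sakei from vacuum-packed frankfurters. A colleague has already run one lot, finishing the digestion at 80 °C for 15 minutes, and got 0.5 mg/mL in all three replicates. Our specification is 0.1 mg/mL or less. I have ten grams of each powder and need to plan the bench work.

The step I most need to change is the last one. Killing pepsin with heat can raise a lactoferrin digest's MIC about twentyfold, easily enough to explain a fivefold miss. The matching replicates tell me nothing about this, as all were heated. Lactoferricin would survive, but these digests may hold little of it and depend on more fragile components.

I will digest each lot at 5% (w/v), pH 3.0 and 37 °C for four hours, with pepsin at 3% of the protein mass. Then I will stir in 1 M NaOH dropwise to a steady pH of 8.0 and freeze-dry everything, since size fractions can be far weaker. Each plate needs intact lactoferrin and a salt-matched enzyme blank. I will express doses as starting protein, use at least 50% inhibition throughout, and run SDS-PAGE to look for surviving lactoferrin.

The size of the heat penalty rests on little evidence, so I will not rescale my colleague's number. Instead, I will heat half of each digest of that lot and match pH and salt. A heated MIC at least four times the unheated one, across separate digests, would implicate our procedure. No supplier gets rejected on heated material alone.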